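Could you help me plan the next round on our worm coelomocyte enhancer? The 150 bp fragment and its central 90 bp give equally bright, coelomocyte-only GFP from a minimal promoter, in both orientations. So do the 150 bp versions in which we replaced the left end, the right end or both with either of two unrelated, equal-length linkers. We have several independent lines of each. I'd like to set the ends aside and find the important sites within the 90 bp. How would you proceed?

Go ahead with an ordinary scan of the 90 bp core. Setting the ends aside is risky when deletion is the only evidence, particularly if it weakens or broadens expression, because a core that works alone can be silent between substituted flanks. Your linker constructs settle that question. The ends can be either removed or replaced without changing brightness or pattern, so your reading that they are dispensable in this reporter is sound.

1. Divide the core into nine consecutive 10 bp blocks and substitute one block per construct, keeping the length constant. Check each design and its junctions for obvious new binding motifs, then verify the clones by sequencing.

2. Keep the backbone, promoter and transformation method you already use. Recover several independent lines for each mutant, selecting them by the transformation marker so that lines without GFP are retained.

3. Image animals of the same age at fixed settings, with the unaltered core and a promoter-only construct as controls. Hide the construct identities from whoever does the scoring.

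4. Record the fraction of animals with labeled coelomocytes, the brightness of those cells and any expression elsewhere. Summarize each line separately. Reduced signal suggests an activating site, while increased or wider signal suggests a repressing one.

5. Narrow down the informative blocks with smaller substitutions, guided by conservation and candidate motifs. Confirm each important site with a different replacement. If a motif occurs twice and neither copy matters alone, mutate both together.

6. Report the core as sufficient for coelomocyte expression and the confirmed sites as required within that reporter. If you later want to say that the gene itself needs those sites, edit them at the native locus.

You don't need any more flank constructs before starting. Show the linker lines alongside the truncation when you write this up, since together they justify concentrating on the center.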